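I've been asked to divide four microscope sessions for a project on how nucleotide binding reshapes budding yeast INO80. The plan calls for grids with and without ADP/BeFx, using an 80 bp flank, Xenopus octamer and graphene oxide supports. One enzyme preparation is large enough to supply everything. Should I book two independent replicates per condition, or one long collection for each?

Variation between enzyme preparations is the obvious worry, but a single one will supply every grid.

What stops me is that the enzyme and its substrate come from distant species. A borrowed partner can hold an enzyme mostly in one state, probably its ground state, and repeating the measurement just reproduces that bias.

With yeast INO80 on frog histones, maps with and without the analog look alike. Either schedule would spend four sessions persuading us that nucleotide does little. On yeast nucleosomes, the analog closes the ATPase lobes, unwraps more DNA and weakens the Arp8 module density.

So the histones must match the enzyme before I book anything. I'll order yeast H2A, H2B and H3, keeping Xenopus H4, since the yeast version is hard to make in bulk and the substitution changes rates by twofold at most. Next I'll compare old and new nucleosomes on the same DNA at 10°C, with 40 nM enzyme and 10 nM substrate, expecting the new ones to slide some 45 times faster. Then I'll book two sessions per condition, on independently frozen grids, all with the yeast-histone substrate.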